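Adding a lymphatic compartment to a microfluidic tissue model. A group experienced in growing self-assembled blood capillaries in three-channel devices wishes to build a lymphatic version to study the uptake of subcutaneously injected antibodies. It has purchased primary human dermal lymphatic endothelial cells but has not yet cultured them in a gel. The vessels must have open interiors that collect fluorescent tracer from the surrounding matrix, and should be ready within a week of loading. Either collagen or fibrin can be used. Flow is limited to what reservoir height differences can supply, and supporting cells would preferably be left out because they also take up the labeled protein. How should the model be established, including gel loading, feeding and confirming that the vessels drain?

The best starting point is to seed the lymphatic cells on one face of a cell-free fibrin gel and let them sprout across it. Growth factors and gravity-driven flow substitute for supporting cells, and the resulting vessels are blind-ended and open into a channel, which suits drainage measurements.

Fill the central channel with fibrinogen at a final 2.5 mg/mL and thrombin at 1 to 2 U/mL, mixed cold and loaded immediately. Let it set for 15 to 20 minutes in a humid box at 37 °C. Coat one side channel with fibronectin, add cells at passage 6 or earlier at 2 to 3 million/mL, and tilt the device for 20 to 30 minutes so they settle against the gel.

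Feed with EGM-2 MV. The next day, add 100 ng/mL VEGF-C to the opposite channel, with 50 ng/mL HGF and 100 ng/mL angiopoietin-1 as reasonable starting supplements. Keep that side about 2 to 5 mm higher, because lymphatics sprout against flow. Aim for roughly 1 µm/s, calibrated by following a dextran front in a spare device. Change medium daily and restore the head twice daily, using syringe barrels as wide reservoirs to slow its decay. Expect usable sprouts in four to six days. Add 0.5 to 1 µM sphingosine-1-phosphate if invasion is poor by day 3, or aprotinin if the gel erodes.

Confirm lumens in confocal cross sections, then add fluorescent 70 kDa dextran to the cell-free channel under a small head and image every 30 to 60 seconds. Tracer should cross the matrix, enter the sprouts and run toward the outlet ahead of the surrounding front. Compare against acellular and monolayer-only devices, and include 1 µm beads to reveal gaps along the gel. Then repeat with antibody cleared of free dye.

If sprouts remain too short, embed cells at about 4 million/mL under the same conditions. This fills the gel faster, although connections to the outlet are less predictable.

If you feed embedded cells serum-free blood capillary medium instead (IL-3, SCF, SDF-1α, FGF-2 and insulin), expect mostly unstable cords. To oppose regression and open lumens within 48 to 72 hours, add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin from the first feed. Drainage and stability beyond 72 hours are uncertain, and the drugs may tighten junctions, so check tracer uptake with and without washout in spare devices.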